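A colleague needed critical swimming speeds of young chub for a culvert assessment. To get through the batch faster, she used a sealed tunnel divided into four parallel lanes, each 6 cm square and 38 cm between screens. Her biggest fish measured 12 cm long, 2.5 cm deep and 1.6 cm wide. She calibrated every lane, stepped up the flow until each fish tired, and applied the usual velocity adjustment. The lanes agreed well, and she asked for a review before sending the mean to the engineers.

The biggest chub fills almost 9% of its lane's cross-section. That passes the traditional 10% blockage rule, yet at this level critical speed can come out a fifth to a quarter too low. Water probably accelerates unevenly past the body while the fish substitutes quick beats and bursts for wider strokes, even though its tail clears the walls.

Her adjustment does not rescue the mean. The factor 1 + 0.4(L/T)b^1.5, with body length L, maximum thickness T and fractional blockage b, adds about 8% here, when something like 30% may be needed. Nor does agreement among lanes help, since tight sections can all read similarly low, even when they differ in size.

She should repeat the work as follows.

1. Take the largest fish's area as A = π × depth × width / 4, which is 3.14 cm².
2. Aim for b = 0.02, because the engineers need an absolute speed. This is the change that matters most. If the pump cannot cope, stay below 0.05.
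3. Make the lane's side √(A/b), rounded up. That means 13 cm, or 8 cm for the fallback.
4. Separate the screens by at least four body lengths, here 48 cm. Her lanes are barely over three, which can itself cost a tenth or more by limiting bursts and recovery.
5. Validate any compact lane against one near 2%, using size-matched chub, separate calibrations, and identical increments and fatigue criteria.
6. Film from overhead. Confinement is suggested by tail amplitude flattening as frequency rises, and by wider scatter among fish. Repeated surging and retreating points to a narrow lane, while unusually fixed station holding points to a short one.

The comparison in step 5 matters because this guidance comes from juveniles of a single other species. The 5% ceiling is only a precaution, and even 2% has not been shown to be free of bias.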